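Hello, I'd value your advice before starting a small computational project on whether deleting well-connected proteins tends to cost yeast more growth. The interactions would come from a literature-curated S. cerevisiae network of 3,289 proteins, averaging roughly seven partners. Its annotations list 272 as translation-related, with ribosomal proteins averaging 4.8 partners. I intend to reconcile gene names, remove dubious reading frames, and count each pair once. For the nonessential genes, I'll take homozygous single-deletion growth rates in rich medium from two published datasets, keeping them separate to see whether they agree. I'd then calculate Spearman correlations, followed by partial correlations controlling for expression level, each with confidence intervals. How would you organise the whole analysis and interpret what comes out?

If I imagine getting a misleading correlation that appears in both datasets and survives adjustment for expression, I look first at the network, since every analysis shares it.

Could curation have favoured the translation machinery, creating a block of well-connected genes whose deletions grow slowly? That would require those proteins to be both numerous and unusually connected. But translation accounts for only about 8% of the network, and ribosomal proteins average 4.8 partners against roughly seven overall. They are slow-growing deletions without being hubs, so I don't expect them to manufacture the trend, and they may dilute it. Adjusting for expression further limits their influence.

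The less visible step is that genes with striking phenotypes attract more experiments and so acquire more recorded partners. Neither growth dataset nor expression would expose this. I think it could inflate a weak correlation appreciably, so it limits how far recorded partners can stand for true connectivity, although the association within this network remains worth measuring.

I'd keep your plan. I would reconcile names, remove dubious frames and self-interactions, and count unique physical partners before excluding essential genes, so that links to essential proteins still count. I'd express growth as a defect relative to wild type, leave missing measurements missing, and calculate raw and partial Spearman correlations on the same genes within each dataset, with bootstrap intervals. Then I'd see how much remains after adjusting for publication count, remembering that this can overcorrect.

I expect a weak positive correlation between partner number and growth defect, roughly 0.1 to 0.3, with the same sign in both datasets and much of it surviving adjustment for expression. I'd read that as showing that nonessential proteins with more recorded partners tend to cost somewhat more growth when deleted in rich medium, without implying that the connections cause the cost. Narrow intervals around zero would instead indicate little relationship.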